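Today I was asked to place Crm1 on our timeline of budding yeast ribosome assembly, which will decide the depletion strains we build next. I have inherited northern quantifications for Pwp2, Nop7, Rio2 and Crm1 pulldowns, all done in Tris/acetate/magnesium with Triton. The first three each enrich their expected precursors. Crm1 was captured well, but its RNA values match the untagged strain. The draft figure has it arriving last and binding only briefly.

Can those values date anything? Crm1 exports pre-40S and pre-60S particles, and neither showed up, so my internal positive controls failed. The other baits don't reassure me. That buffer can keep assembly factors bound while losing every Crm1 association, nucleolar 35S included.

I need fresh data in exportin conditions: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease and RNase inhibitors. I'll add 500 µl to 15 A260 units of extract in 250 µl, with NP-40 Alternative at 0.2% final. Two hours on beads at 4°C and four washes in that buffer with 0.2% NP-40 should yield 35S, 27S and 20S. I needn't order GTP-locked Ran.

Since the support for this is thin, I'll run the old recipe on the same extract, checking bait and untagged background in both. Pwp2 in phosphate should still give 35S and 23S without later RNAs.

Before drawing Crm1 at the 90S stage, I'll purify Pwp2 from the 80–90S region of a magnesium-containing gradient and blot for Crm1, with light fractions as the control. The strains can wait.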